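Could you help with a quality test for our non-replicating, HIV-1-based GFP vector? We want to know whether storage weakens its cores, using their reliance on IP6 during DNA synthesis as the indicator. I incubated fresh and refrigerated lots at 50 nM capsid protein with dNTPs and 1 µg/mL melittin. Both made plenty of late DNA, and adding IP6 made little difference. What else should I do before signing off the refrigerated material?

Establish the melittin dose first, because your test may be unable to reveal a need for IP6. At your particle input, doses under about 2.5 µg/mL can let nucleotides in while still allowing late synthesis without IP6. Membrane left around the core may be holding it together, so your result does not yet show that either lot has sturdy capsids.

1. Keep capsid protein at 50 nM. Use 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium. These ribonucleotides will not replace IP6.
2. Run 1, 2.5, 5, 10 and 20 µg/mL melittin, both with and without 40 µM IP6. This pairing matters most, since yield alone cannot identify the right dose. Add controls without melittin and without dNTPs.
3. Incubate for 16 hours at 37°C and quantify early and late DNA.
4. For each dose, calculate late copies with IP6 divided by late copies without it. When the latter match the no-dNTP background, report a lower bound.
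5. Pick a dose where the ratio is high and has levelled off, and the IP6 tubes still yield well. Around 10 µg/mL is a sensible first candidate. Check both lots before comparing them at a shared dose.
6. Wherever late DNA persists without IP6, verify that it needs dNTPs, which rules out carried-over plasmid. Then look at higher melittin doses. A drop confined to the unsupplemented tubes points to inadequate membrane disruption.
7. If you later add a cGAS sensing readout, test for interference using naked DNA, as melittin above about 25 µg/mL can inhibit it.

Support for the low-dose effect is limited and qualitative, and the membrane explanation is unproven. Trust your own titration, and repeat it when the melittin lot, particle concentration or lipid contamination changes.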